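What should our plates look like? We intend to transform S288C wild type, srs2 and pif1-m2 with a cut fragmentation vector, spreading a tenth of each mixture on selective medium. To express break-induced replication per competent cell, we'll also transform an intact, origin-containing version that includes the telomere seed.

You are trusting two measurements to share only the nuisance you want to cancel. If something affects the reference separately, division imports that effect. In Fura-2 calcium imaging, for instance, two fluorescence signals can fade unequally, so their ratio moves while calcium stays constant. Here, a genotype that lowers the intact plasmid's yield would appear to repair better than it does.

Wild type and srs2 should give control colonies, but the pif1-m2 control plate may be bare, leaving its efficiency undefined. Although this plasmid needs no repair, its seed probably makes it incompatible with that mutant. Measure competence with a CEN/ARS plasmid that has the same marker and lacks telomeric sequence. Use equal DNA amounts, pilot the dilutions, and apply this control to all three strains, because a better-transforming plasmid lowers every ratio.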